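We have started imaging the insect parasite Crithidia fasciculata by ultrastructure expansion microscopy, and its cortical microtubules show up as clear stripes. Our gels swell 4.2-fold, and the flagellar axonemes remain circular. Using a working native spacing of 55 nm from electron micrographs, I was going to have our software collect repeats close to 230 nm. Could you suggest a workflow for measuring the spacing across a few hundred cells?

Your stripes come from a protein array that was anchored in a gel, denatured and swollen, and how far it spreads probably depends on its composition. Neither the gel factor nor round axonemes can tell you that distance. The Trypanosoma brucei corset lies at about 300 nm, apparently expanded sixfold, in a 4.7-fold gel. Any discrepancy in Crithidia could differ in size or direction, so measure it directly.

Begin with about ten patches lying flat near the coverslip, and average only the slices through the microtubule layer. Take their two-dimensional Fourier transforms and look across the stripe direction over roughly 185–460 nm, or 0.8–2 times your estimate. Convert the strongest band's boundaries using period = 1/frequency. Confirm it with two inverse transforms: the band alone should show the stripes, and its complement should mostly lack them.

For the full batch, centre the window on the patch mean and include the spread between patches. Keep fixation and mounting constant. Report the measured period divided by 55 nm as an apparent local factor, next to the gel's 4.2.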